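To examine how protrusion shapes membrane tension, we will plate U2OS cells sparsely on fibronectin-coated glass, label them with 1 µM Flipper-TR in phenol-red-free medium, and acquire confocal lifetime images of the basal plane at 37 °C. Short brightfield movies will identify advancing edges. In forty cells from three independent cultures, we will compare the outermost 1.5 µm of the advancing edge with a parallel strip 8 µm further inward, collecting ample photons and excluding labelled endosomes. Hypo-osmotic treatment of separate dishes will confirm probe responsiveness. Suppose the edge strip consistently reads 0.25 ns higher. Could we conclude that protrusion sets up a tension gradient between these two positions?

Flipper-TR lifetime reflects how strongly the surrounding lipids flatten the probe, so it directly reports lipid packing. It serves as a tension reporter when a membrane of essentially unchanged composition is stretched or relaxed. Comparing two locations therefore requires that they would have the same lifetime at the same tension.

Several measurement concerns are already covered. Ample photons make a 0.25 ns difference resolvable, excluding endosomes removes a major source of shorter lifetimes, and consistency across forty cells from three cultures argues against chance. Lifetime is also largely independent of probe concentration. The difference can reasonably be accepted as real.

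The equivalence of the two membranes is much less secure. An advancing edge has distinctive lipid signalling, trafficking and nascent adhesions, while membrane 8 µm inward lies among older adhesions and a different cortex. Differences in cholesterol and lipid saturation can shift Flipper lifetime by a nanosecond or more, so modest sorting could supply the whole signal. In addition, a lamellipodium is much thinner than a confocal section, so the edge strip includes both upper and lower membranes, whereas the inner strip may be weighted towards the basal one. These differences would recur in every cell, and replication would not remove them.

Hypo-osmotic treatment shows that the probe responds when cells swell, but does not establish why two regions of an untreated cell differ. A true tension gradient is physically plausible, since cytoskeletal attachments resist membrane flow, yet it predicts the same observation as a composition gradient. Imaging only advancing edges also leaves open whether the signal belongs to protrusion or to any thin cell margin.

There is thus a substantial risk of mistaking a difference in lipid composition or membrane sampling for tension, and the proposed conclusion would not follow. The result should be reported as a 0.25 ns longer lifetime at advancing edges, consistent with tighter lipid packing, with a protrusion-driven tension gradient remaining one possible explanation.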